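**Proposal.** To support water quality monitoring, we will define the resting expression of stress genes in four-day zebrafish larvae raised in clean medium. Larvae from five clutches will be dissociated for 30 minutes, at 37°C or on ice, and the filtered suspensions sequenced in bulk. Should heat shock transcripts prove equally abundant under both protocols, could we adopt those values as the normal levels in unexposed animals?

**Review.** Every measurement here follows a physical assault on living cells. Cells answer force quickly, and softening a procedure need not abolish their answer. In neuronal cultures, the approach and sealing of a recording pipette set off a calcium rise. Lowering the pipette's pressure shrinks it, but weak responses occur even at zero.

Your chilled digest corresponds to that gentler pipette. Larval cells dissociated on ice are known to transcribe heat shock genes and an additional cold-specific group. Your "normal" levels could thus be too high, and a modest response to pollution might later be dismissed as falling within them.

Equality between the protocols would leave the origin of these transcripts unresolved. Please add 10 mM 4-thiouridine to both digests, protected from light, with unlabeled counterparts. Include intact larvae labeled for 30 minutes and then homogenized. Alkylate the extracted RNA with 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate for 15 minutes at 50°C. Flag genes whose T-to-C conversion rates lie at least five standard deviations above the mean across genes. Those also high in intact larvae may just be rapidly renewed, while those high only after digestion should be withheld from your resting reference.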